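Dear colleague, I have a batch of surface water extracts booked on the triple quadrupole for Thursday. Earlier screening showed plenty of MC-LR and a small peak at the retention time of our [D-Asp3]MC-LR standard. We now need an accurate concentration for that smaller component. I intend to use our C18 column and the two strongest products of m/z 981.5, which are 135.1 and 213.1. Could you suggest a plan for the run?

Only fragments that reveal the position of the missing methyl can distinguish coeluting demethylated microcystins. Your strongest ions also come from isomers lacking an Adda backbone methyl, which can accompany MC-LR and raise your result without upsetting retention or ion ratio.

On Thursday, calibrate and quantify with 981.5 → 539.3, and require 375.2 as the qualifier. Verify that [Dha7]MC-LR, another source of 539.3, elutes separately. Record the 14 Da counterparts at 553.3, 361.2 and 585.3 too. How common these isomers are is uncertain, but all three signals appearing beneath your peak would point to them.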